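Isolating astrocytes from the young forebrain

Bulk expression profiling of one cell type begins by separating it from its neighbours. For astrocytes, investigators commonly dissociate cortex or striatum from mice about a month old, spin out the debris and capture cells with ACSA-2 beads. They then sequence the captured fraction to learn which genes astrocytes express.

Month-old forebrain is actively myelinating, and its O4-positive oligodendroglia can follow astrocytes through both debris removal and ACSA-2 capture. They may form a third of the product, holding purity near 60%. The solution is to sort in two stages. First, label with anti-O4 beads and let a magnetic column retain those cells. Second, add ACSA-2 beads to whatever passed through, and recover astrocytes on a new column. Purity rises to roughly 85%, with about 6% still O4-positive. As supporting data are sparse, verify the gain by flow cytometry on a divided sample.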